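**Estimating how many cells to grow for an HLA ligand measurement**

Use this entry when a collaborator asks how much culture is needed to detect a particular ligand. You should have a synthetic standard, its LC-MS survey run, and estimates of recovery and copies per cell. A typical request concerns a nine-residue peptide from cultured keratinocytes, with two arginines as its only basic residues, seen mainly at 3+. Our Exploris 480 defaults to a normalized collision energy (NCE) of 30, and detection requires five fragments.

1. Count Arg, Lys and His. When charge exceeds the count, as here, NCE 30 may destroy useful fragments and inflate the cell requirement.
2. Anticipate the mid-teens, possibly ten below the 2+ optimum. Do not raise this for five fragments, which can already be abundant there.
3. Sweep NCE 4 to 42 in twos, because optima vary. Maximize the fifth strongest fragment's intensity, excluding precursor-derived ions and fragments under three residues.
4. Measure the detection limit there, in molecules. Divide it by copies per cell, recovery and fraction injected to obtain the minimum cell number.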